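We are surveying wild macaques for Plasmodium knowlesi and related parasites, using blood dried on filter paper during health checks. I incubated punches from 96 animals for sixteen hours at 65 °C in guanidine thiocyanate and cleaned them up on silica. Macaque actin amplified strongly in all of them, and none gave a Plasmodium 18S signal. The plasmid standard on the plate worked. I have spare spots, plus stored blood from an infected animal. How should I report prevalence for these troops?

A report of zero prevalence could mistake lost parasite DNA for uninfected monkeys. Your plasmid shows that the PCR works, and actin shows that macaque DNA came through. Neither shows that a little parasite DNA could survive your extraction.

In light P. falciparum infections, overnight heating in this lysis solution can erase the parasite signal even as host DNA yield rises. Nobody should assume that macaque parasites behave identically, since the mechanism is unknown and the evidence is narrow. You can settle it with what you have.

1. Mix the infected blood with known negative blood to roughly 2,000 parasites/mL, and dry a set of matching spots.
2. Make fresh buffer containing 3 M guanidine thiocyanate, 16.7% isopropanol, 2% Triton X-100, 10 mM EDTA, 0.5% mercaptoethanol and 5 mM Tris. Check that the pH is 6.0–6.5, because buffer faults can also cost parasite signal without disturbing actin.
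3. Shake three or more spots at 65 °C for one hour, and as many for sixteen hours. Take each group straight through binding, washing and elution when its time is up.
4. Measure 18S in duplicate. Provided amplification is efficient, the long treatment recovers about 2^(Ct at one hour − Ct at sixteen hours) times as much. A five-cycle delay is roughly a thirtyfold loss. If nothing amplifies, substitute your assay's limiting Ct and treat the calculated loss as a minimum.
5. Once the one-hour method detects these spots reliably, use it on your spare field samples, with a weak positive spot and a blank in each run. Never park the punches in buffer until the next day.

Calculate prevalence only from runs in which the weak positive amplified and the blank did not, and state your detection limit. Until then, record all 96 animals as unresolved.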